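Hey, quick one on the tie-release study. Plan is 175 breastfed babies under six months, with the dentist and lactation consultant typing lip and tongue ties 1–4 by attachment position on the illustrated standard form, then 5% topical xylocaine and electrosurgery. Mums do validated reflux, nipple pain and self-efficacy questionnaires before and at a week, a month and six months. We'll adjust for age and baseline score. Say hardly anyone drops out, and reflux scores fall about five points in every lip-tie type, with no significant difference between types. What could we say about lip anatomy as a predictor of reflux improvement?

The reflux score responds to a mother's report of regurgitation, crying and feeding discomfort. These can improve with maturation, feeding support, tongue release, expectation and regression from a bad spell. If lip release did nothing, a similar fall in every lip type is just what would appear. Adjusting for age and baseline score cannot separate those influences from treatment. They could account for the whole five points, but an improvement shared by everyone would not ordinarily erase an additional difference between types.

Grading error could blur such a difference. Attachment position is a judgement, and it shifts with how the lip is lifted. The illustrated form and two assessors should keep most errors to neighbouring types. As a rough illustration, swapping a fifth of the babies between two equal groups would shrink a true two-point difference to 1.2 points. That could conceal a modest association, but flattening a strong trend across all four types would require nearly uninformative grading. The grade as actually assigned is also the one a clinic would use for prediction.

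Precision depends on how the 175 babies divide. Assuming a standard deviation of roughly six points, two groups of 70 give a 95% interval of about two points either side of their difference. For a type with only ten babies, that widens to about four. Large differences between common types would be detectable, while rare types would remain uncertain.

The supportable conclusion is that lip attachment type, as graded here, did not detectably predict reported reflux improvement among babies selected for release. It should be reported with group sizes and confidence intervals for the differences, and it gives no support for using a higher grade to promise more benefit. It does not establish that all types benefit from surgery, or exclude a role for unmeasured features such as lip tightness and mobility.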